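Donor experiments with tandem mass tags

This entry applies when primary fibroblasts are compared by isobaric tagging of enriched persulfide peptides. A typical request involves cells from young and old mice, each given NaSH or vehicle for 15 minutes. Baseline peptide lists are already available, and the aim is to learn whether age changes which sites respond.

A hurried report could call both ages incapable of responding, when brief sulfide exposure may simply induce nothing measurable.

1. Pilot NaSH against vehicle, because labs disagree. Some cells gain total persulfidation over 1 to 24 hours, and why is unsettled.
2. Reserve channels for Na₂S₄ (200 μM, 30 minutes), because polysulfide should raise most sites.
3. Normalize to unenriched input, because equalizing enriched channels erases broad increases.
4. If only polysulfide responds, vary sulfide dose and time before comparing ages. If neither responds, troubleshoot, because the assay remains unproven.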